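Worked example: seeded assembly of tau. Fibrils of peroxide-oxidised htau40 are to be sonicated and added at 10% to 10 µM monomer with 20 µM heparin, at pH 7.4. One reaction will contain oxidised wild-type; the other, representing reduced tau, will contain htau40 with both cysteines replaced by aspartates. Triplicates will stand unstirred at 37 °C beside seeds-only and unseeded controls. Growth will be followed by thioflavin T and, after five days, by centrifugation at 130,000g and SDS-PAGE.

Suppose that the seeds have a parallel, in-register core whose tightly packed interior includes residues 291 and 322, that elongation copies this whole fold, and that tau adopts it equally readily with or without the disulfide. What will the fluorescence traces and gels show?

My first thought is that, if tau adopts this fold equally well with or without the disulfide, both reactions should grow. But that requires the mutant to differ from oxidised wild-type only in lacking the bond, and it also carries two new carboxylates at positions that the seed buries.

Would any replacement cause trouble simply by mismatching the seed's cysteines? I doubt it, since small neutral residues such as alanine or serine can often stack in their place. Aspartate is much harder to accommodate. At pH 7.4 it is charged, and a parallel, in-register core would place each one about 4.8 Å from its counterpart in the next layer, making two columns of negative charge with little access to water or counterions. Protonating them instead costs roughly 4 to 5 kcal/mol each. Even a fraction of that combined penalty is comparable to the few kcal/mol driving elongation at 10 µM monomer. Because growth must copy the whole fold, the mutant can't leave those positions outside the core.

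I also wonder whether heparin could nucleate the mutant into a different fold over five days. That is possible, although likely to be slow without stirring, and it would appear as a lagged rise in the unseeded control too.

I therefore expect oxidised wild-type to give a prompt thioflavin T rise towards a plateau, with much of its tau moving into the pellet. The aspartate mutant should stay near the seeds-only trace and remain in the supernatant, with a pellet containing little beyond the roughly 1 µM of input seed. This would look like a requirement for the disulfide, but the cause would be buried charge. To represent reduced tau, I would use a double serine or alanine mutant, alongside wild-type kept reduced with TCEP, checking that the seeds survive the reductant. Under the stated assumptions, reduced wild-type should grow.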